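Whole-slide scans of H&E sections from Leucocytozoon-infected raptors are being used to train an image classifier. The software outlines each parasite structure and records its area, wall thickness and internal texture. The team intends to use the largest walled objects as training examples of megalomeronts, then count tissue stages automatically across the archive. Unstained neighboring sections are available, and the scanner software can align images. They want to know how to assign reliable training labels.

Consider how tissue becomes these measurements. Slicing an encapsulated megalomeront produces a broad patch of cytomeres within a pink band. Slicing a vessel distended by ordinary meronts produces much the same pixels, at widths up to roughly 300 µm. Area and wall thickness thus cannot reliably separate them, and a classifier trained on size labels will inherit the confusion.

The missing information is whether the band is vascular. To supply it, stain the next section for alpha-smooth muscle actin, scan it and align it with the H&E image. Annotate four features per object: actin at the wall, a cellular lining, erythrocytes in an intact lumen, and vascular branches. Since actin can also mark capsule myofibroblasts, assign "intravascular meront cluster" only where the anatomical features corroborate it. Assign "megalomeront" where some level shows one enlarged host cell with its massive nucleus. Keep undetermined objects out of both classes.

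Haemoproteus megalomeronts lack that nucleus, so resolve coinfections with genus-specific probes. These rules have had little testing, so trace a sample of objects through further sections before training.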